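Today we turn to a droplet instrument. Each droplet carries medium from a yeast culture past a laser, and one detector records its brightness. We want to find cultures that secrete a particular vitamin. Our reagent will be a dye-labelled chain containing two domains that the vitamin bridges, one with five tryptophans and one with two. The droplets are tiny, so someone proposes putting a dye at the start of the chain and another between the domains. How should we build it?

Ask what the detector has to distinguish. It compares droplets with vitamin against droplets without, so we need a change in brightness. Two dyes sound better than one, and in some antibody sensors they are. But if our dyes quench each other in both states, we have added darkness that the vitamin cannot lift, and the contrast may fall. Shrinking a cuvette to a droplet does not alter that.

So we begin with a single dye in a short N-terminal tag. After a spacer of about eight residues comes the five-tryptophan domain, then about fifteen flexible residues, then its partner. Why that order? Tryptophan quenches by contact, so we give the dye the best-stocked neighbour.

Before making droplets, measure equal amounts of sensor without vitamin, with saturating vitamin, and unfolded in 7 M guanidine hydrochloride with 100 mM DTT. Unfolded over vitamin-free gives the ceiling. Saturated over vitamin-free gives the contrast you can actually use, often far less. This layout has little testing across domain pairs, so try both orders if you can.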